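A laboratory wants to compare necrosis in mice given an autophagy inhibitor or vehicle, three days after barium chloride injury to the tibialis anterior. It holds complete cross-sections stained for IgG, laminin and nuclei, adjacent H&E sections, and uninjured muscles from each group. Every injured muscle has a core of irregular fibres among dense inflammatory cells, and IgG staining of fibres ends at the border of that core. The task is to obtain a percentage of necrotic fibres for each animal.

The calculation follows from how a fibre becomes stained. IgG is present in the fluid around injured muscle fibres, but an intact sarcolemma excludes it. A fibre therefore turns positive when its membrane becomes permeable, whether or not it then dies.

Let a section contain T fibres, of which N are necrotic and L have admitted IgG but remain alive. The positive count is

P = N + L.

The usual estimate, 100 × P / T, thus exceeds the true necrotic percentage by 100 × L / T.

That error matters when a mutation or treatment leaves many fibres temporarily permeable, as limited evidence suggests reduced autophagy can. Such fibres appear as a positive zone outside the infiltrate, with normal size and shape and peripheral nuclei. They need a separate count and a later sample to check their fate.

Here, complete sections show that staining stops at the border of the inflamed core in both groups. There is no such zone, so L can be taken as negligible and P ≈ N. The conventional count is appropriate, and it proceeds as follows.

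1. Conceal the treatment labels, so that expectation cannot influence borderline calls.
2. Derive an IgG threshold from each group's uninjured muscles, which show the signal given by intact fibres.
3. Count all laminin-bounded fibres in the section to obtain T. Using only the core would make the denominator depend on the size of the injury.
4. Count fibres whose interiors exceed the threshold to obtain P.
5. Calculate percentage necrotic = 100 × P / T.
6. Measure the core's area, A, and calculate P / A. These values distinguish a larger lesion from one more densely filled with necrotic fibres.
7. Compare treatments using one value of each measure per mouse.

The resulting percentage describes the fibres that have died and have not yet been cleared on day 3, and it can be reported directly as necrosis.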